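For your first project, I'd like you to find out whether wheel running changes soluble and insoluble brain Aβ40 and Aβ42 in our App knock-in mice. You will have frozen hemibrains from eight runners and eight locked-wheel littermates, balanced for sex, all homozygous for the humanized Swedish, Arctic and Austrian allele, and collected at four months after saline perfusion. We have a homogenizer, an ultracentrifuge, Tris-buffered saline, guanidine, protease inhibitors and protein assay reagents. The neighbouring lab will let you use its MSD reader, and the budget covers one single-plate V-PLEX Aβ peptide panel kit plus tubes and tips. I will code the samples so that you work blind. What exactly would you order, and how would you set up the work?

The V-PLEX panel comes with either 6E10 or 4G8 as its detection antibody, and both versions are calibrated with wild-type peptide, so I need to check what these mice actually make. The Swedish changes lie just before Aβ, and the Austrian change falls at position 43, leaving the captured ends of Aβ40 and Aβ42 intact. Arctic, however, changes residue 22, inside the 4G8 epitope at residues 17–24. Would weaker binding actually spoil my comparison? Every mouse is homozygous, so a constant under-reading should cancel between runners and controls. What matters most is keeping scarce peptide quantifiable, and sequence alone cannot rank the kits for that. It took an experiment to find that 4G8 tends to be the more sensitive detector in young brains of this genotype, despite the mutation. Support for this is slim, and 6E10 may still work. Running identical pooled extracts on both would settle it if a second kit became available.

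I will buy the 4G8 V-PLEX panel and low-binding tubes and tips. Coded hemibrains will be homogenized in Tris-buffered saline with inhibitors and spun at 100,000 g for an hour, and the pellets extracted for three hours in 5 M guanidine. I will titrate pools in a few wells, starting with neat soluble extract and 1:20 guanidine extract, then run samples in duplicate against guanidine-matched standards. I will compare protein-normalized levels and Aβ42/Aβ40, treating absolute values as provisional.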